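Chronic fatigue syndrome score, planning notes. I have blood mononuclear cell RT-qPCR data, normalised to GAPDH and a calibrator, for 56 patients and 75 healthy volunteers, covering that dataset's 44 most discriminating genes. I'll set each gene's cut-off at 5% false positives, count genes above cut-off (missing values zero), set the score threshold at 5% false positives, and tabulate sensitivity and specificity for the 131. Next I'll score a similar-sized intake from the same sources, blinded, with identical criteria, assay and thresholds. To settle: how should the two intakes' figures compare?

Let's ask what separates the two intakes when their sources and assay match. The first 131 people chose the genes, the 44 cut-offs and the score threshold, and the newcomers chose nothing. We therefore built the first group's chance fluctuations into the rule, and those will not recur.

Would that be a small effect? Each cut-off rests on the highest three or four of 75 controls, and the genes were kept because they happened to separate these particular people best. Summing 44 genes averages out some noise, but selection pushes them all in the flattering direction, so that bias accumulates. Only large, consistent disease differences would make it negligible, and we have little reason to expect those in blood from such a heterogeneous condition. The initial specificity of about 95% is simply what we imposed. Identical thresholds and blinding make the second assessment honest, but cannot carry that advantage over.

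We should expect the second intake to perform worse, probably with lower sensitivity and with specificity below 95%. The size of the fall needs the test, but losing ten or more percentage points, as a rough guess, would be unsurprising. We should label the first figures as training performance and report the second as the accuracy estimate, without retuning.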